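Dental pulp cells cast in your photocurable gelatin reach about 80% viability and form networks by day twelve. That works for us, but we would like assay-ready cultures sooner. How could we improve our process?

A softer gel is your best bet, because pulp cells must loosen the matrix before they can spread and connect. Your 80% viability is reasonable, so this is a matter of tuning. Gaining several days is plausible, and I would try these changes in order:

1. Lower the gelatin concentration toward 5% w/v. If you are already there, shorten the exposure by about a quarter, which may also help viability. Confirm first that cell-free gels hold their shape overnight at 37°C.
2. Double the seeding density, aiming for roughly 2 to 5 million cells per mL, so that cells have shorter gaps to bridge.
3. Use early-passage cells harvested at 70 to 80% confluence, since they resume growth sooner. Cure within about ten minutes of mixing and add warm medium straight away.
4. Keep gels about 0.5 to 1 mm thick for good nutrient access, and feed every two days. If you use differentiation or low-serum medium, allow two or three days in full growth medium first.

For the next run, compare your current gel with a softer one, each at the present and doubled density, with three gels per condition. Stain spare gels for viability on day one, and image on days three, five, seven and nine. Define readiness beforehand, for example as the network length you now get on day twelve. Look at the middle of the gel, since cells on the surface or underlying plastic spread early and can mislead you. If gels shrink or tear, go back up a step in concentration or cure.

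If progress is still slow, a lower degree of methacrylation or about 0.5 to 1 mg/mL of added collagen I can encourage spreading. FGF-2 at 5 to 10 ng/mL helps when proliferation is limiting, though I would avoid it for differentiation assays.

Before switching, run your actual assay alongside a day-twelve culture, because stiffness and density can both alter odontogenic behavior. Meanwhile, casting staggered batches twice weekly will keep cultures ready.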